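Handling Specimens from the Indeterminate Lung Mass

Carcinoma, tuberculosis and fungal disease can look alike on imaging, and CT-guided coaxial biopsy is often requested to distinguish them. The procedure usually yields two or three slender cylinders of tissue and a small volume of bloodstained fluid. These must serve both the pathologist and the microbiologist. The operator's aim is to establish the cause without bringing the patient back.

Part of the aspirate should go into formalin for a paraffin cell block. Sending everything for culture forfeits tumor cells that the cores missed, and even intact cores may contain only benign tissue. Although the block alone detects fewer cancers, adding it can roughly halve missed malignancies.

Take the cores first, fix them in 10% formalin, and request organism stains. Just before withdrawal, aspirate through the introducer with a 10 mL syringe. This needs no second needle and is worth attempting after failed coring if the patient is stable. Confirm position against the initial images, since bleeding can enlarge the apparent target.

Reserve unfixed portions for mycobacterial and fungal culture, adding tuberculosis PCR and anaerobic culture as indicated, and fix the rest. No ideal split is known, so agree on minimum volumes with both laboratories. Malignancy in either preparation is a positive result. Neither benign pathology nor a positive culture clears a suspicious mass.

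Support is retrospective and mainly concerns solid lesions, and any added procedural risk is unmeasured. Departments should audit what share of their confirmed cancers appeared only in the block.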